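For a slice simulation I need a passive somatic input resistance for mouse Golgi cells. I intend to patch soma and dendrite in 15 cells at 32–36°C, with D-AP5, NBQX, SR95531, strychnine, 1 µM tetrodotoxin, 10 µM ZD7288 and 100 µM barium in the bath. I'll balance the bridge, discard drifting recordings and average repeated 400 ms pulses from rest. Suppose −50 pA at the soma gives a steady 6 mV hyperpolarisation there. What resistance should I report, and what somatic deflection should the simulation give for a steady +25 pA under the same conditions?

The blockers leave calcium channels and some potassium channels available, so the membrane could in principle rectify. To spoil the estimate, those conductances would have to change appreciably between 6 mV below rest and 3 mV above it. Most open substantially only with larger depolarisations, while the main sources of nonlinearity near rest (persistent sodium current, Ih and inward rectifiers) are blocked. Any conductance that stays steadily open simply counts as leak, so a linear treatment is sound.

Report a somatic input resistance of 6 mV / 50 pA = **120 MΩ**. Under the same conditions, a steady +25 pA should give a **3 mV depolarisation** at the soma.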